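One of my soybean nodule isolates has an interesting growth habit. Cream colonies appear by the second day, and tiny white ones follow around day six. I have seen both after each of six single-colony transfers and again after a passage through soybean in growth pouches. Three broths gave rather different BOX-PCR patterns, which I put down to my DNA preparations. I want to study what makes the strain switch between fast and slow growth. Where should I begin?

Results like these can arise when a slow nodulator and a faster companion stick together and seed what looks like one clean colony. Each transfer carries both, a nodule can house both, and their shifting proportions in broth change the fingerprint. Persistence therefore tells you nothing yet about switching.

Begin by trying to pull them apart. Give a single colony five minutes on the vortexer's highest setting in buffer with sodium deoxycholate. The treatment has had little testing and lacks a standard concentration, so run several dilute levels plus buffer alone. Use a level at which cream and white colonies both survive, or you may mistake killing for separation.

Dilution-plate, allow at least a week, and raise several lines of each type. See whether each now produces only its own kind and a consistent BOX-PCR pattern. Identify them by 16S rRNA and housekeeping sequences, and inoculate soybeans individually, leaving some plants uninoculated. Save any non-nodulating line.

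If they breed true and are genetically different, characterize two strains afresh. Pursue switching if genetically matching lines still generate both types after dispersal.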